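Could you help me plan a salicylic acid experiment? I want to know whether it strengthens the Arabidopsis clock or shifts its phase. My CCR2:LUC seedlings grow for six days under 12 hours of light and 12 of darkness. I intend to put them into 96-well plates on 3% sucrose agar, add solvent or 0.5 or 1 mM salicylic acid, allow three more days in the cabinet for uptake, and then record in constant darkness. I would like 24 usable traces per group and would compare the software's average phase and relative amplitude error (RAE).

First, remove the three-day wait if you can. Transfer your entrained seedlings late in the light period on day six, dose them and begin recording that dusk. With each further light/dark cycle in wells, controls can damp more, fail fitting more often and peak about an hour later. Salicylic acid can lessen this decline, so your design could show stronger, earlier rhythms partly because the controls got worse.

Second, if pretreatment is essential, pilot solvent controls with zero, one, two and three cycles in wells. Sow them together and transfer on successive days so that they reach recording at one age. This matters because the evidence comes from one laboratory, mostly with your reporter, and age may contribute. Adopt the shortest stay that permits treatment.

Third, give every dose and its control that same stay. For replicates recorded on other dates, shift sowing and transfer accordingly.

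Fourth, allow for losses by dividing your target number by the fraction successfully fitted in the pilot. Three cycles might cost around a quarter, in which case you would load 32 to obtain about 24.

Fifth, fit all groups by FFT nonlinear least squares, using a fixed window at least three cycles long. Take phase from the second circadian peak and express precision as the standard deviation of period.

Sixth, report percent failed fits and calculate (sum of fitted RAEs + number of failures) / total seedlings. This score rises as rhythms weaken. An average of fitted seedlings alone would conceal your worst traces.

Finally, graph these measures and damping against days in wells, ideally for treated seedlings too. If controls decline while treated plants hold steady, describe the effect as at least partly protective.

Watch for chlorosis and a phase advance at 1 mM. Salicylic acid can also shorten period, especially without sucrose, so do not adopt it as a routine stabilizer.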